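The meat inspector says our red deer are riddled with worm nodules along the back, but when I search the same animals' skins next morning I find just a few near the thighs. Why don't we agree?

Most likely you are both right, and are seeing two species that skinning separates. Onchocerca flexuosa nodules lie mostly in the fascia of the back muscles and tend to stay on the carcass, where the inspector sees them. O. jakutensis favours the outer thighs and rump, and its nodules come away with the skin.

Another possibility is that the inspector's nodules are warbles, which also sit along the back, especially in late winter and spring. Well-grown ones should leave pits or breathing holes in your skins, though. Less likely, you are missing small nodules once the hides have stiffened overnight, in which case searching them fresh, with your fingertips and a low, angled light, will help.

To settle it, join the inspector for the skinning of three to five deer and count both surfaces by body region before trimming. Cut a few lumps open: a warble holds a single segmented grub, while an Onchocerca nodule holds fine, coiled threads. Recount the same skins next morning to see what the delay costs you.

If you can't attend, ask for photographs before trimming and have the trimmings bagged by carcass number. Keep nodules in 96% ethanol for identification, separated by surface and body region, since how cleanly the species split may vary with skinning technique. Treat your existing skin counts as minimums that probably reflect mainly O. jakutensis. They cannot show that O. flexuosa is rare or absent.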